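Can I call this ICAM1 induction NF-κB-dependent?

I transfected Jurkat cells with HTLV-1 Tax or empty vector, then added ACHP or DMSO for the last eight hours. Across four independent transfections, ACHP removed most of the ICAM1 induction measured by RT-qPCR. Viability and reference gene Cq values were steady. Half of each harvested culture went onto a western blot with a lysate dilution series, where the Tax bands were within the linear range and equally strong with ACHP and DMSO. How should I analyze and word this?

Best answer: You can use the ordinary comparison of inhibitor against vehicle, and it supports NF-κB dependence.

The thing that sometimes spoils this experiment is that NF-κB activity helps keep Tax protein stable in T cells. Blocking the pathway can deplete Tax, even when its promoter ignores NF-κB and its mRNA hardly moves. A target may then fall just because its inducer has gone. Dominant-negative IκBα and NF-κB-defective Tax mutants have the same weakness, so getting them to agree with a drug would not resolve it. Labs differ on whether they see this loss, which is why anyone doing the experiment should check their own cells.

You have already made that check. You measured Tax in the same cultures, at the RNA harvest, within the linear range, and it was unchanged. Tax depletion therefore does not explain your result, and you have no need for a plasmid titration to match protein levels.

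Proceed as follows:

1. For each sample, subtract the reference Cq from the ICAM1 Cq to get ΔCq.
2. Within each transfection and treatment, subtract the empty-vector ΔCq from the Tax ΔCq to get ΔΔCq.
3. Calculate fold induction as 2^(−ΔΔCq), provided both assays amplify with close to 100% efficiency.
4. Compare ACHP with DMSO using a paired t-test on the ΔΔCq values. Your replicates are the four transfections, so average technical wells first.
5. Plot all four pairs, give the effect with its confidence interval, and put the Tax quantification and viability beside them.

A suitable sentence would be: "ACHP reduced ICAM1 induction without changing Tax protein abundance, supporting a role for NF-κB signaling downstream of Tax." The normal caution about the selectivity of any single kinase inhibitor still applies, but your reading of the experiment is sound.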